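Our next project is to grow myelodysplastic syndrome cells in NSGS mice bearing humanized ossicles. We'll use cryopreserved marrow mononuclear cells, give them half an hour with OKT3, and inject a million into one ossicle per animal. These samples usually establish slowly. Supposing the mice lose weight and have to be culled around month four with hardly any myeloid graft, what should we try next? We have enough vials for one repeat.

Before changing the cell dose, look at the pairing of a brief antibody treatment with delivery into a confined niche. An antibody that merely labels its targets leaves their destruction to the animal, and that probably happens more readily in the circulation. Any survivors have months to multiply if the intended graft is slow.

In your mice, those survivors would be donor T cells, and the weight loss would be graft-versus-host disease. You might write off a sample that simply ran out of time. This can happen with poorly engrafting, unsorted AML injected into ossicles or bone, even when the same OKT3 treatment works intravenously. Findings differ between labs, and for your disease it is only a suspicion.

Stain blood and tissues from the culled mice for human CD45, CD3 and CD33. If T cells dominate, repeat by vein, using 1 µg OKT3 per million cells without washing. AML colonizes ossicles about equally well that way, even unirradiated, but your cells may not, so give a second group physically T-depleted cells locally. Monthly CD3 staining should show whether either change has worked. Wherever OKT3 remains your sole T-cell control, start with intravenous delivery.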